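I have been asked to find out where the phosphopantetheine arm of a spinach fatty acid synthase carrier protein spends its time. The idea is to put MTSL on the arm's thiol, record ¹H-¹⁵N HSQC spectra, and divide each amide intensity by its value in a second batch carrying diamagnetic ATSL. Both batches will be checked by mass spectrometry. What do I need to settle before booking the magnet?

Above all, I should get my reference by reducing the MTSL sample itself. On the arm of the polyketide carrier mACP9, ATSL's acetylated head group splits several amide peaks into pairs, including those with the strongest PREs. That arm probably docks in two long-lived ways. The mass shows one correct species, so our planned check would miss it, whereas reduced MTSL gives single, holo-like peaks. I can't say whether spinach will follow suit, but I don't want two candidate denominators for my best residues.

So I'll label with tenfold MTSL for 16 hours at 20 °C, remove free label and finish every paramagnetic experiment. Then I'll add fivefold ascorbic acid from a 200 mM stock and wait two hours at 25 °C. DTT and TCEP stay on the shelf, since they detach the label. Once I've rechecked the pH and the bleached peaks have returned and levelled off, I'll repeat the measurements.

The reference must show full-strength, single peaks near those of unlabelled holo protein at matched pH and temperature. I'll keep the second batch probe-free for that overlay.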